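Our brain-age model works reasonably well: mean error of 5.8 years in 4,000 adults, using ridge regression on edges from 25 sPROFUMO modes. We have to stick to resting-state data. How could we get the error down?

The biggest gains will probably come from fitting more modes and adding the subject-specific spatial maps. With only 25 sPROFUMO modes, distinct subnetworks share one time course, which can create spurious edges that vary between people. Your 300 edges also leave out age-related changes in network shape.

I'd try these in order:

1. Refit with 100 and 150 modes, which is reasonable with 4,000 people. This keeps the broad networks and adds finer subnetworks, so use the edges among both. Check that the extra modes aren't empty or artefactual, and choose by cross-validated error, since 100 may beat 150 with short scans. If that's too expensive, use 100-component ICA or a 200 to 400 region atlas.
2. Reduce each mode's maps to about 50 to 100 principal components and fit a ridge model per mode. Add models for edges, amplitudes and power spectra, then stack their out-of-fold predictions so that large feature sets don't swamp small ones.
3. Compare tangent-space edges with ridge partial correlations, as they often predict better.
4. Try kernel ridge with a radial basis kernel for modest nonlinear gains. Deep networks rarely repay the effort at this sample size.

Use the same ten outer folds throughout, keep relatives together, and do all scaling, PCA and tuning, including the choice of mode count, inside the training folds. Compare against simply guessing the median age, because error depends heavily on age range.

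Check how well motion and site alone predict age, too, since some apparent gains may come from them. If you'll analyse the brain-age gap, adjust for age there, but report the error before bias correction, which otherwise flatters it.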